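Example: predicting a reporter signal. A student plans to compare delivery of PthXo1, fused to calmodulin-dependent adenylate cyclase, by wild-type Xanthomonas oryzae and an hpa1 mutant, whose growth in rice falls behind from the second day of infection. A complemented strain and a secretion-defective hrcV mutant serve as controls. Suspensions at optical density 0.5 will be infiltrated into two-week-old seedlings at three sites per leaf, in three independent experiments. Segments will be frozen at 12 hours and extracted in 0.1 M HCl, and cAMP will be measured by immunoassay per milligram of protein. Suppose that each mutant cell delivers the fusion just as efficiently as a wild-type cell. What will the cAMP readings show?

The cyclase needs calmodulin, which the plant supplies and the bacteria lack, so cAMP reflects fusion protein delivered into rice cells. The total depends on both delivery per bacterium and the number of bacteria. Could the mutant's poorer growth lower its signal? That would require fewer mutant cells by the time of sampling, but the inocula are matched and the leaves are frozen at 12 hours, well before growth diverges on the second day. Similar populations will therefore deliver similar amounts.

The wild type, hpa1 mutant and complemented strain will give similarly high cAMP per milligram of protein, within experimental scatter, while the hrcV mutant will stay near background.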